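Reading about designed helical proteins, I could easily have taken heat stability to mean a correctly built binding site. That would be wrong. A stable scaffold can bind poorly, and a distant crosslink can improve it greatly, possibly by realigning the helices. Only a binding measurement identifies the good variant.

Then there are bacterial genes with repeats of variable length. An unbroken reading frame gets scored as active, although one additional amino acid can eliminate detectable enzyme function. Nobody knows why. I see no common mechanism, but both fields can confuse looking intact with working.

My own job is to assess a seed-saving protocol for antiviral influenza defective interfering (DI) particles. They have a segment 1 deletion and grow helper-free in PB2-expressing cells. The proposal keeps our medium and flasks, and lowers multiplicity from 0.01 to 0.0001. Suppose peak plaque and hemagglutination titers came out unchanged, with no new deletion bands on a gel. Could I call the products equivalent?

All of those would be signs of soundness, with the function itself untested. Such signs stay reassuring when a further requirement fails. Titer is my melting temperature, and the clean gel my reading frame. Neither says what share of particles carries the DI segment, so I might approve a weaker product.

I could conclude only that particle yield was similar. Our cells provide PB2, leaving the segment dispensable. Very low multiplicity can preserve titers while cutting DI RNA and weakening suppression over tenfold, probably because particles without the segment multiply when few cells are co-infected. I'll measure deletion-junction RNA against segments 5 and 8, with replicates because the assays can vary by about half. Then I'll compare interference in non-complementing cells at a challenge multiplicity of 0.01, and approve the change only if suppression holds.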